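Colony counting is meant to show how many bacteria survive a treatment. Yet xylitol can toughen *Streptococcus mutans* biofilms, probably through an adhesive surface protein, so that routine sonication leaves clumps. Many survivors should then found a single colony, overstating the kill. Whatever stays together through a measurement is scored as an individual.

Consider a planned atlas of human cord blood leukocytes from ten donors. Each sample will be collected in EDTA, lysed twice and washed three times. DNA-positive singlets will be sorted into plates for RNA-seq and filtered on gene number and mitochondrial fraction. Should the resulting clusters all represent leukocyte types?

A sorted droplet, like a colony, may stem from several cells and be credited to one. A reticulocyte has no nucleus and could accompany a leukocyte through the gate. Their pooled RNA might form a spurious globin-rich subtype.

In mouse blood, about 40% of passing wells can carry globin after equal cleanup, some heavily, probably for this reason. For cord blood this remains a suspicion, complicated by its nucleated erythroid cells. Check by plotting each well's mean log(counts per million + 1) over fetal and adult haemoglobin genes. Separate tiers among clear leukocytes would suggest co-sorting, whereas a uniform background shared with no-cell wells would suggest ambient RNA. Keep adequately sequenced leukocytes, see whether clusters follow the tiers, and enter tier as a covariate in expression tests.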